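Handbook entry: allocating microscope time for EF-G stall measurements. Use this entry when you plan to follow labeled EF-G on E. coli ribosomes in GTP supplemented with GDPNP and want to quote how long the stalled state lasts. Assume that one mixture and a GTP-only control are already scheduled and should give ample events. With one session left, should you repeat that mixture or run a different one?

A lifetime from one mixture, however well replicated, can be mistaken for a property of the analog complex. These stalls can last several times longer at higher GDPNP:GTP, likely because GTP replaces the analog less readily.

1. Spend the session on a distant, stall-rich ratio, such as 3:1 alongside 1:2. A repeat cannot reveal dependence on the mix.
2. Match total nucleotide and illumination, so that only the ratio changes.
3. Measure the bleaching lifetime and censor truncated events, because clipped dwells hide differences. If bleaching is close, first try dimming until its lifetime is about tenfold the longest expected dwell.
4. Fit two exponentials per mixture by maximum likelihood. Free both the slow lifetime and its fraction, since both can change.
5. Fix normal release from the control and compare common and individual stall lifetimes, to check for a fitting artifact.
6. Write both concentrations beside every value, so that others can compare like with like. Adopt a common lifetime within this range if it fits well and is far below the bleaching lifetime. If it increases, quote each separately and record for longer.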